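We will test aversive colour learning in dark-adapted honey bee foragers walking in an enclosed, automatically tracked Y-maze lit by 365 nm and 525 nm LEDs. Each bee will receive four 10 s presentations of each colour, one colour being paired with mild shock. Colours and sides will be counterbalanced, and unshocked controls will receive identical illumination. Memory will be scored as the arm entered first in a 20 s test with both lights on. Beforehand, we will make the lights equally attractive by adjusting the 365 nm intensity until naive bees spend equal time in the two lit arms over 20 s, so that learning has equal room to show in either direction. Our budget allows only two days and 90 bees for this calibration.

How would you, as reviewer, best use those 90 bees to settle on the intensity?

The calibration balances time spent in the arms, but memory is scored by first entry. A bee walking a few centimetres per second can choose an arm within the first few seconds, so most of a 20 s occupancy score reflects what she does afterwards. Ultraviolet could draw most bees in first without holding them longer. Equal time could then coexist with, say, a 75 percent first-entry preference, leaving 75 points of room for learning in one direction and 25 in the other. Counterbalancing and unshocked controls would protect the evidence for learning, but would not restore that room.

The state of the bees also differs. By the test, each will have received 80 s of illumination, ample to alter the sensitivity of a dark-adapted eye, and not necessarily equally for both colours. A match obtained in naive bees therefore risks shifting before it is used.

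The argument for occupancy is that a continuous score might be more precise than one choice per bee. However, 90 choices near the balance point give a standard error of about five percentage points, and 60 give about six and a half. That is enough to avoid a seriously lopsided baseline. Testing six intensities with 15 bees each and picking the closest would be much weaker, with errors of about 13 points apiece. Repeated tests would add choices, but from bees with a different history of light and maze exposure.

Time is tight but probably sufficient. At eight minutes per bee, including the light sequence, 45 bees take six hours a day, provided dark adaptation takes place outside the maze.

I would ask the authors to give every calibration bee the unshocked training sequence and usual delay, then score one first entry, with green fixed and sides balanced. The first 30 bees should cover five ultraviolet intensities spaced logarithmically over about a hundredfold range, each bee seeing her assigned intensity throughout. The other 60 should be run in small batches just either side of the updated estimate of equal choice. The final setting should be the 50 percent point of one logistic fit to all 90 choices. I am fairly confident this would bring the baseline within about ten to fifteen points of even.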